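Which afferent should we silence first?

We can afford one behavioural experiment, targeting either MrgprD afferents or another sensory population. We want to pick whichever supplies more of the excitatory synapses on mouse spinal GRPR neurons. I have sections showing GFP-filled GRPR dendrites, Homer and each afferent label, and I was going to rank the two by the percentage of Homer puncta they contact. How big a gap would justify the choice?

**Best answer:** I would not choose from that gap. Homer antibodies barely reveal many excitatory synapses on GRPR cells, however good the rest of the section looks. If the missed sites favour one afferent, your ranking could reverse, and adding mice would not remove the bias.

Remeasure with Cre-dependent AAVs for PSD95-tagRFP and GFP, injected together into the cord. Allow about 18 days, with tamoxifen four to five days after surgery if your driver is CreERT2. Hide the afferent channel and select red puncta inside dendrites that express both vectors. In crowded fields, take one per 3 µm grid square by a fixed rule, collecting at least 100 per region over several regions and sections per mouse. Then reveal the afferent and calculate the fraction apposed.

If you sample within each afferent's termination band, multiply that fraction by the share of all GRPR puncta lying in that band. Compare these overall shares, with their uncertainty across mice.

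The tag may miss some synapses or alter others, so verify glutamatergic partners and check spine density against fill-only animals.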